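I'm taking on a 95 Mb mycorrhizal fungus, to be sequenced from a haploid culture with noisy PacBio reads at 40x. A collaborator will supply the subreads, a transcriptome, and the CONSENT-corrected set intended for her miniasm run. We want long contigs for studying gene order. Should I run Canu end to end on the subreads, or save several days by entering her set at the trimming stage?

Two divergent nuclei would be the standard fungal headache, but this culture is haploid. What separates my options is whether the assembler gets to prepare its own input. Stages developed together tend to fit each other's tolerances, and borrowed input can miss those tolerances while being excellent for its original purpose.

Her reads might suit miniasm and still lose overlaps in Canu. I would then have contig breaks just where I need to know which genes are neighbours.

In other genomes near this size, using CONSENT instead of Canu's correction can divide NGA50 by about 13 to 30, and cost a third of the assembly on real reads. Canu's filters probably object to the errors left behind. I don't know that this fungus would suffer equally, and only running both routes on all the real reads would tell me. A quick yeast-sized simulation could reassure me falsely.

So I'll spend the days and give Canu the subreads. I'll check that total length, and length in contigs above 50 kb, come near 95 Mb. I'll also suggest that she try miniasm on raw reads with polishing, because prior correction can fragment that assembly too, and we'll compare contiguity and base accuracy before choosing one for gene order.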